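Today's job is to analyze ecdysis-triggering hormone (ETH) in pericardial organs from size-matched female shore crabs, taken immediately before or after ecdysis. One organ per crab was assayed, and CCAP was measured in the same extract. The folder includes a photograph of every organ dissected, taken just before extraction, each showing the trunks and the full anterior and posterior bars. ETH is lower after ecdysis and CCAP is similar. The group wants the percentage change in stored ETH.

A fall in organ ETH can mislead when the dissection leaves behind the bars, where this peptide is concentrated. That happens readily around the molt and can imitate about 95% depletion. CCAP would not expose it, since it occurs all over the organ and a recovery control must share the target's location.

Here the photographs show the full bars on every organ at both stages. The ETH-rich tissue went into all the extracts, so I can use the ordinary comparison.

1. I will check that readings fall within the standard curve and average the technical replicates for each extract.
2. I will multiply each concentration by its dilution factor and extract volume to obtain pmol per organ. Each crab contributed one organ, so each provides one independent value.
3. I will plot the individual values by stage and calculate the two means, giving the number of crabs and the spread for each.
4. I will calculate percentage depletion as 100 × [1 − (mean after / mean before)].
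5. I will obtain a 95% confidence interval by resampling crabs within each stage and recalculating that percentage. If the interval includes zero, I will say that these data do not clearly establish a decline.
6. I will summarize CCAP in the same way and present it as a separate result, with no need to divide ETH by it.

The methods will state that all organs were complete when photographed and that amounts are per single organ. I will describe the result as the net change in stored ETH across ecdysis, which is what the group asked for and what tissue content measures. Nothing here calls for more dissections, so I can run the numbers and send the estimate with its interval this afternoon.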